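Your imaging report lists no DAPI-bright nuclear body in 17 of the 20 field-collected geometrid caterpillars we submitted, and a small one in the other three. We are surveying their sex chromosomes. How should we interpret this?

Treat this as an absence of conspicuous sex chromatin in most of the sample, which does not yet establish that a W chromosome is missing. The body normally represents many copies of a heterochromatic W in polyploid female nuclei, so a negative caterpillar could be a male, a female without a W, or a female whose W forms no compact body. That last situation is known in geometrids, particularly with neo-W chromosomes, and sex chromatin can vary within a species.

The three positives are plausibly females with a small or partly heterochromatic W, although other heterochromatin can produce small spots in either sex. Three females in 20 would be unlikely at an even sex ratio, so there may well be females among the negatives. Very young, parasitised or poorly preserved larvae can also be difficult to score. In some tortricids the body becomes tiny or invisible in large last-instar nuclei. That may not apply to geometrids, but if yours were late larvae, check some around the third instar too.

First, sort the results by species and instar, using COI barcodes where identification is uncertain, and check that polyploid nuclei of several sizes were scored. Then examine Malpighian tubules from about five to ten individuals of each sex per species, sexed independently by gonads or as adults.

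Where confirmed females have weak or absent bodies, compare male and female chromosome counts and use comparative genomic hybridisation on pachytene oocytes. If only preserved material remains, male versus female sequencing coverage can identify Z-linked regions and candidate W sequences.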